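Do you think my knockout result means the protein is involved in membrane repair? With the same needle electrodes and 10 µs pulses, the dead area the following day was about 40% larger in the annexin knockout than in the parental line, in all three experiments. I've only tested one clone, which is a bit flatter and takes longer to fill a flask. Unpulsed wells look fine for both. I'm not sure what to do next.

It might, and annexins are good candidates, but one clone can't separate a repair defect from a clonal difference. Your three experiments show that this clone reproducibly has larger lesions the next day. Flatter cells are often wider, so they can porate at lower fields with 10 µs pulses. Lesions can also shrink overnight as dead cells detach and survivors move in, and a slower line may be sparser when pulsed and refill the lesion less. A 40% larger area is only about 18% in radius, so either could explain it.

I'd first pulse both lines at matched confluence. Lesions can be largest at 2 to 4 hours, but not in every line, so check by staining separate wells then and at 24 hours. If the gap appears only because the parental lesion shrinks, it reflects detachment, migration or regrowth. Measure cell size in the same images.

The decisive test is rescue. Re-express the annexin near its normal level alongside an empty vector control, and test two more clones or a fresh knockout pool made with a different guide. Confirm expression by western blot, and compare lethal field thresholds as well as areas.

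To test repair itself, add propidium iodide to separate wells before pulsing or 1, 5, 15 and 30 minutes afterwards. Keep calcium at 1 to 2 mM, since annexins need it. A similar initial permeabilized area with slower resealing, corrected by rescue, would make a convincing case. A larger initial area would point towards easier poration.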